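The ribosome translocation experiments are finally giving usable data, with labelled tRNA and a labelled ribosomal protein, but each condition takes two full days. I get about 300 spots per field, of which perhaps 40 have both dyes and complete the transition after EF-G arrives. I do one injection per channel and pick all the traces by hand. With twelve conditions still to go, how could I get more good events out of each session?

I would automate trace selection first, then get more injections from each slide. Forty complete events from 300 spots is not unusual for these complexes, so throughput is probably the easier gain.

Use SPARTAN or a short script to filter on total intensity, signal to noise, single-step bleaching and the expected FRET before injection. Tune it against your hand-picked data, then freeze the criteria for all twelve conditions and inspect only a sample. Select on the starting state rather than on successful translocation, or you will hide differences between conditions.

Have the script count where the other 260 spots go, using a brief direct acceptor excitation at the start and end. If most lack the tRNA dye, check charging and occupancy, and purify complexes through a sucrose cushion. If the protein dye is missing, improve its labelling or incorporation. If both are present but nothing happens, suspect incomplete A-site filling, peptidyl-tRNA loss or weak EF-G. Keep complexes cold at about 15 mM magnesium until use, or fill the A site on the slide just before imaging. If dyes bleach first, lower the power, refresh the scavenger and Trolox, and inject about five seconds into the movie.

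Because EF-G consumes the whole channel, moving to another field won't give more events. Make slides with five or more narrow channels, prepare them in batches, and load each channel just before use from single-use frozen aliquots. You can probably raise the density to 400 or 500 spots if they remain well separated. An sCMOS camera, if you can borrow one and illuminate the larger field evenly, can give several times more. For slow conditions, cycling between fields also works, and where you need only the fraction translocated, ten snapshots before and after will do.

Spend one session testing this on your reference condition. Five channels at your present yield already give 200 events, usually enough for a simple rate. Then run several conditions each day alongside a reference channel, spreading each condition's repeats over three days.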